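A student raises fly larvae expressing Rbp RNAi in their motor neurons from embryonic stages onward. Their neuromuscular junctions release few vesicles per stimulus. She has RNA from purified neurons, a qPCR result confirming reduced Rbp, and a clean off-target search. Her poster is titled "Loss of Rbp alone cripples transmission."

**How do such weak responses arise?** They reflect everything that changed during days of knockdown. Rbp RNAi can also deplete unc-13, by about half at the mRNA level, along with cac and Rim.

**Why don't her checks justify "alone"?** Partners can decline without matching the hairpin. Unc-13A protein can drop almost as far as under direct targeting.

**What should she do?** She should quantify all three partners against matched controls, verify decreases by synaptic staining, and retitle the poster as a combined perturbation if any are depleted.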